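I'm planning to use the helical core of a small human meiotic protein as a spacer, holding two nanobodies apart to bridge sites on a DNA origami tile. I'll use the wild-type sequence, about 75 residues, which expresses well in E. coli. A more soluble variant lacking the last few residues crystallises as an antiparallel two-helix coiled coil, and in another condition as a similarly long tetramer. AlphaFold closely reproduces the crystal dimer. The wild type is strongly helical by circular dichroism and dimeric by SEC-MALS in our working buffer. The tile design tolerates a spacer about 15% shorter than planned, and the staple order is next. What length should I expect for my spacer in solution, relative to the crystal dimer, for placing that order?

Seventy-five residues of continuous helix span about 11 nm. The crystal shows an antiparallel dimer, AlphaFold agrees, and the wild type is helical and dimeric in solution, so the natural choice is the full crystal length.

If a tile built to that length failed to bridge, what would I blame? Frayed ends could remove a turn or two, but the 15% allowance should absorb that. Tetramer formation is unlikely given SEC-MALS in the working buffer. A large miss would need a different fold with the same mass, most simply each chain doubling back so that the dimer becomes a short four-helix bundle.

Nothing measured on the wild type excludes that. Circular dichroism would barely register an added turn, and MALS gives mass without resolving length at this size. AlphaFold offers little independent support, since it readily draws long helices and may have been trained on that very structure. All the experimental evidence for length comes from a truncated variant in crystals.

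So is the compact fold actually likely? The deletion changes solubility, which suggests that the missing residues affect hydrophobic packing, although they could merely be a sticky tip. The tetramer weighs more with me. It shows that this sequence can form a four-helix assembly, so an extended two-helix dimer may leave some packing surface exposed. At crystallisation concentrations, four straight chains can bury that surface together. In dilute solution, two hairpins could make much the same contacts at half the length, perhaps secured by the native ends. That would explain why the wild type stays dimeric despite having surfaces suited to a larger bundle.

I would therefore plan for a compact dimer a little over half the crystal length, roughly 6 nm, well outside the tile's tolerance. This is an inference that I consider somewhat more likely than not. Because folding back would also move the nanobody attachment points, I would hold the staple order for one SEC-SAXS measurement of the wild type in working buffer, which should readily distinguish 6 nm from 11.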